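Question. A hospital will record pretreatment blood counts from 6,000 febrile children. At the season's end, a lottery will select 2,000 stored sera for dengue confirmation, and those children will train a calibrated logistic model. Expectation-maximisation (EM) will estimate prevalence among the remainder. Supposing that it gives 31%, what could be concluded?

Model answer. Intravenous fluids might distort blood counts, but these are taken before treatment.

The design resembles a risky one, because EM freezes the predictor distributions of cases and non-cases and lets only prevalence vary. Errors in frozen quantities leak into free ones, as when wrongly assuming equal shares of two fluorescent reporters lowers the estimated number of viral genomes founding a cell's infection. When dengue models change hospitals, site differences probably leak in this way, often inflating prevalence.

That requires a systematic difference between the training patients and those being scored. Here a lottery divides one population, from one hospital and one season, so the groups differ only by chance. There is no site difference to absorb.

Run EM as planned and conclude that about 31% of the remainder, roughly 1,240 children, had dengue. Attach an ordinary sampling interval that includes uncertainty from fitting the model. No additional confirmations are needed.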